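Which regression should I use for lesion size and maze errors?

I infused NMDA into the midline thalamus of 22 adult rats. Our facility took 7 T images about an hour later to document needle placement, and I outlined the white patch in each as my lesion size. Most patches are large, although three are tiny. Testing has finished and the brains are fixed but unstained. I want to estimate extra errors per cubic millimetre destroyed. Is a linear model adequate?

Your sizes were measured at one hour, when T2 brightness is at its greatest extent. It exaggerates final damage roughly fivefold, and so unevenly that dividing by five cannot rescue your slope. It does flag failures: vehicle produces almost none, so those three infusions probably failed.

Stain for NeuN, multiply summed neuron-free areas by the distance between sampled sections, and regress on that. Low-magnification cresyl violet tracing would recover only about half, and less after long survival. Labs disagree on this, so check scans against both stains in your own brains.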